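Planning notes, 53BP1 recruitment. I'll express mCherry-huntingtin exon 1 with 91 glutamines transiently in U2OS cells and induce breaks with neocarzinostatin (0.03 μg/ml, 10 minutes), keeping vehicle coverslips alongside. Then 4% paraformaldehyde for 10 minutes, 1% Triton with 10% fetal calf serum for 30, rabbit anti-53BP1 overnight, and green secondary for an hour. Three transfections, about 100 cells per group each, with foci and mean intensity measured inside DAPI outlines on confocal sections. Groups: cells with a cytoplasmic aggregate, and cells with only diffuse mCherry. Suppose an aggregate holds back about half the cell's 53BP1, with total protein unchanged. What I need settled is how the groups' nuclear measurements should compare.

I'll start with where the protein sits. Normally 53BP1 is overwhelmingly nuclear, so holding half in a cytoplasmic aggregate, with the total unchanged, leaves about half in the nucleus. Neocarzinostatin redistributes that remainder into foci without changing its amount. Fixation precedes Triton, so both free and chromatin-bound protein should largely stay put, and the DAPI outline then excludes the sequestered pool.

Could the antibody stick nonspecifically to aggregated polyglutamine? That would matter if I were using aggregate staining to prove sequestration, but here I'm assuming sequestration and measuring nuclei. To lower nuclear staining, aggregates would have to deplete the antibody, which is implausible overnight in excess, and both groups share the same solution anyway.

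Could the excluded signal get back into my measurement? Aggregates often indent the nucleus, and a bright one could spill across the outline. Erasing the difference would require counting much of the aggregate as nuclear. Confocal sections through the middle of the nucleus should limit this to an edge effect, which mCherry will reveal.

I therefore expect background-subtracted mean nuclear 53BP1 in aggregate-bearing cells to be roughly half that in diffuse-only cells, assuming similar nuclear sizes, with either vehicle or drug. After damage, their foci should be dimmer and probably fewer at a fixed detection threshold. The count needn't halve, because it also depends on the number of breaks and how readily each focus clears that threshold.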